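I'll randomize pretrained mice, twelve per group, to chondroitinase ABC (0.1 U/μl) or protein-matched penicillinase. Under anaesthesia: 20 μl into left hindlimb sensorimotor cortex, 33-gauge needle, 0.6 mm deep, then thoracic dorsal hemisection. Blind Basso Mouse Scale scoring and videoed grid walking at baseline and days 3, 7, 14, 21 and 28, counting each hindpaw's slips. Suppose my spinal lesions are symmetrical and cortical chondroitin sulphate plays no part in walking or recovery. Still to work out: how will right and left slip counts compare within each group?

With symmetrical spinal lesions and an irrelevant enzyme target, I would expect the paws to match unless something else is one-sided. The injection is one-sided, so I need to know how much harm it does. A 33-gauge track is only about 0.2 mm wide, and with a submicrolitre injection I would expect little lasting deficit.

But the volume here is 20 μl, or 20 mm³, equivalent to a sphere about 3.4 mm across. Mouse cortex is roughly 1 mm thick, and the hindlimb area occupies only a few cubic millimetres. At 0.6 mm deep, that tissue cannot accommodate so much fluid. Much will reflux or escape along the meninges and white matter, but I would still expect tearing, compression and swelling around the site. Penicillinase delivers the same volume, so both groups get a left cortical injury, which chiefly affects the right hindlimb.

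Could the hemisection mask this? It cuts most corticospinal fibres on both sides, so some of the cortical output is lost anyway, and early slipping may be near ceiling. However, hindlimb cortex also acts through brainstem pathways and spared or rerouted connections that support recovery of paw placement. I would therefore expect masking to shrink the asymmetry, especially at days 3 and 7, without reliably removing it. The grid should reveal it better than the Basso scale.

My expectation is more right than left hindpaw slips in both groups, by a similar margin, clearest once stepping returns. I cannot put a reliable number on that margin, and it would reflect injection damage rather than any role of chondroitin sulphate. I would check whether 20 μl is a transcription error, reduce it to roughly 0.5 μl or less per site, delivered at about 0.1 μl per minute, and confirm intact cortex and symmetrical grid walking in injection-only mice first.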